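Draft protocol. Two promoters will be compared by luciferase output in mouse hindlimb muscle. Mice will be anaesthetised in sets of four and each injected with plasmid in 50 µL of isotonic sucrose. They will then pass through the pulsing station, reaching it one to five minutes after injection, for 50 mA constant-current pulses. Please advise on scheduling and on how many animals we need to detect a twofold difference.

Comments. Osmotic injury from so much sugar solution is the obvious worry, but the carrier is isotonic.

More important is that animals reach the critical step at different times after being prepared for it. When a change is decaying, lateness reduces its effect and uneven lateness adds scatter. The antioxidant tempol shows how much the interval can matter: it lowers a damage marker in inflamed mouse skin at half an hour, yet seems inactive a day later, possibly because damage is renewed after the drug clears.

Here the decaying change is the fall in conductance that strengthens the field. Every mouse will lose some benefit, and the last will lose it all. Queue position could pass for a promoter difference, and randomising would merely turn that bias into noise.

About 40% of the fall is reversed after one minute, enough to halve expression, which matches the difference you seek. None remains at five minutes, probably because ions enter and the bolus disperses. Fix the schedule before choosing numbers.

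1. Treat one mouse at a time, with electrodes mounted on the needle.
2. Measure baseline conductance and arm the stimulator, allowing about 100 V for a 1 mS baseline.
3. Inject and pulse at once, recording the delay, voltage and current.
4. Calculate group size from the variance of a pilot run this way, and keep the same immediate pulsing for every animal.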